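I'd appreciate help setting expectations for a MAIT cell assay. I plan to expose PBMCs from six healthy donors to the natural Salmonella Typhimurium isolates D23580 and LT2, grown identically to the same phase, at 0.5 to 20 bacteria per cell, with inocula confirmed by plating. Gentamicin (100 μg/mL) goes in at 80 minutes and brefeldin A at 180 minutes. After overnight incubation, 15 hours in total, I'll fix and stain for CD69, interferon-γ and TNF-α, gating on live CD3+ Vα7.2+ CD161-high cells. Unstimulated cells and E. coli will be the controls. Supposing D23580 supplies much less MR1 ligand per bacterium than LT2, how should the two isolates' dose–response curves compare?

Intracellular interferon-γ and TNF-α report MAIT activation from any source, so the useful starting point is what would happen with no MR1 ligand at all. Bacteria make monocytes release IL-12 and IL-18, which can induce interferon-γ and CD69 without receptor recognition and could hide a ligand deficit overnight. However, that route takes many hours, and brefeldin A stops conventional secretion, including that of IL-12, at three hours. Early MR1 presentation can occur within this window. Cytokine-driven background should therefore be modest, especially for TNF-α. CD69 is less informative because it responds to other stimuli and brefeldin A restricts its delivery to the surface.

Unequal infection could also mimic poor ligand supply, since plating confirms only what was added. Yet these are isolates of one serovar, grown identically, and monocytes take up bacteria by phagocytosis without needing active invasion. Released ligand can also load MR1 on uninfected cells. Uptake would have to differ many times over to rival or cancel a large ligand deficit, which is unlikely here. A gentamicin-protection count would support that attribution if the mechanism later needs proving.

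Finally, high doses could saturate presentation and narrow the gap, but the fortyfold range should include doses below saturation.

The D23580 curve should therefore lie to the right of the LT2 curve, with fewer interferon-γ-positive and TNF-α-positive MAIT cells at matched doses. LT2 should rise earlier and may plateau, broadly like E. coli, while D23580 stays near unstimulated levels at low doses and rises late, if at all. The separation should be clearest at low to intermediate doses and may narrow at 20 bacteria per cell. CD69 should trend the same way, probably with less contrast.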